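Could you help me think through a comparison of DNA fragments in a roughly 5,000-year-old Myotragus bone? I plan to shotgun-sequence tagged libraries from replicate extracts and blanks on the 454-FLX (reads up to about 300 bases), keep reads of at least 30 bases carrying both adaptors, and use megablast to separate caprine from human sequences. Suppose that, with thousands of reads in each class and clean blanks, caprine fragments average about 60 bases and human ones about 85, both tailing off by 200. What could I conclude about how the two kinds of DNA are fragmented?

My first question is whether the instrument could have made these distributions. A 300-base read must also cover the tag and enough of the far adaptor to recognise it, leaving roughly 250 bases for the insert. If the fragments ran up against that ceiling, requiring both adaptors would cut off the long ones and shrink the means. But both classes fade by 200, with about 50 bases to spare, so little of either distribution is being clipped. A separate population of kilobase-long human DNA would be invisible, although that wouldn't alter the comparison among short fragments.

At the other end, purification loses very short molecules, and I discard everything under 30 bases. That floor is only 30 bases below the caprine mean, against 55 below the human one, so it probably removes more caprine material. Both means will be overestimates for the short-fragment population, but the two kinds of DNA share each library, and this loss should narrow the gap.

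Then I wonder about megablast, which by default needs an exact 28-base seed. Human reads have a nearly identical reference, whereas Myotragus reads carry damage and divergence from living relatives. At roughly 5% mismatch, a given 28-base window is perfect only about a quarter of the time. A 35-base read offers few chances of a seed and a 100-base read offers many, so I preferentially miss short caprine fragments. Again, this works against the observed difference. To create it, I would need to lose long caprine reads or short human ones selectively, and neither is likely.

I would conclude that the recovered caprine DNA is more fragmented than the human DNA, by about 25 bases on average and possibly more. The human DNA is also substantially degraded, and the clean blanks suggest that it came with the bone, plausibly through handling. This fits ancient endogenous DNA mixed with younger contamination, but length cannot date that contamination, and the distributions overlap too much to authenticate individual reads by size.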